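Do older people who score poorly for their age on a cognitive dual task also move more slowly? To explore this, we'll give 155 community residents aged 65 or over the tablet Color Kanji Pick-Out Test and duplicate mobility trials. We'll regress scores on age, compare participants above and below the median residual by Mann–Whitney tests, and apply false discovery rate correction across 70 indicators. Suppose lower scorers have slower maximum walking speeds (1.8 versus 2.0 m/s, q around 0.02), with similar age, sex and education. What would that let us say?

Let's start with what the groups represent. Regressing score on age and splitting the residuals gives us about 77 people on each side, doing relatively better or worse for their age. The groups turn out similar in age, sex and education, so imbalance in those is unlikely to explain a 0.2 m/s gap. Age alone would need a difference of very roughly a decade.

Could the median boundary create the association? We do put near-identical people on opposite sides, and we treat mildly and severely low scorers alike. But with one cut chosen independently of mobility, that mainly loses information and power. If residual score and walking speed were unrelated, splitting would not make them related. We would worry if we had searched for the most favourable cut, which we haven't. The split only leaves us unable to tell a smooth gradient from a difference concentrated among the poorest scorers, and plotting speed against the continuous residual would help show which it is.

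We should also ask what a low score measures. A tablet task draws on vision, tapping and processing speed as well as divided attention, so general slowing could contribute to both results. That could matter for a claim about a specific cognitive mechanism, but our question is whether poor performers also move more slowly, and it leaves that answer intact.

So we can say that, among these community residents, people scoring lower for their age had maximum walking speeds about 0.2 m/s, or 10%, slower, and that the association survived false discovery rate correction across 70 indicators. That is a meaningful difference, although both groups walk briskly. It is a cross-sectional finding about maximum walking speed, and it does not establish causation, predict decline or make the median a clinical cut-off.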